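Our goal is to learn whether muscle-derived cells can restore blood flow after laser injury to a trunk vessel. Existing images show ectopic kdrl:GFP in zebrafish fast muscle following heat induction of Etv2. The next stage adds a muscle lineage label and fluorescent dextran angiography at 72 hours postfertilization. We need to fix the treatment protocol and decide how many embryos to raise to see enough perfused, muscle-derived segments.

Green fibers arise when a burst of Etv2 reaches fast muscle during its responsive period, around 22 to 30 hours. The protein fades about eight hours later, as GFP appears. Topping it up seems helpful, but repeating this normally transient signal can remove the response. One shock should supply many reporter-positive cells and four at 12-hour intervals almost none. Repetition also compromises native vessels, so it could falsely suggest that converted cells cannot repair anything.

We will induce once at 24 hours, using 38.5°C for 30 minutes. As the evidence is qualitative, an uninjured pilot will compare one, two and four shocks at matched ages, with equally heated siblings lacking the inducible transgene, scoring ectopic cells, native vessels and edema.

Embryo number will equal the desired perfused cells divided by the product of fibers tracked per embryo and the fraction joining functional vessels. We will assume only a few percent join, then update from the pilot.

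Human cultures can convert under continuous ETV2, so any extension to them will test several days' induction, with and without withdrawal.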